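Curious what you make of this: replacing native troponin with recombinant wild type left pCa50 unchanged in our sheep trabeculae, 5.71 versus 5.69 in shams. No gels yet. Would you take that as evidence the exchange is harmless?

Not yet. It's encouraging, but an unchanged pCa50 is also exactly what you'd see if little or no troponin had gone in. Trabeculae can exchange incompletely, especially in the core, so that is the first thing to exclude.

You might even have expected a shift. Bacterially expressed troponin I is unphosphorylated, so replacing well-phosphorylated native protein should raise calcium sensitivity. It may not stay that way, though, because kinases retained in freshly skinned trabeculae can probably phosphorylate it during overnight exchange with ATP, even at 4 °C. Your result could also mean that native phosphorylation was already low, that exchange was poor, or that two effects cancelled. And because pCa50 comes from normalised force, it can hold steady in a preparation that has lost much of its strength.

I'd check these in order:

1. Go back to your traces for maximum force, resting force at pCa 9 and the Hill coefficient. Keeping roughly 80% or more of initial force, and matching the shams, is reassuring. Raised resting force suggests incomplete regulation, while a lower maximum suggests damage or missing troponin C.
2. Measure exchange by blotting the trabeculae you tested, if you kept them. A tag or species difference may separate recombinant from native protein, and around 50% or more replacement is typical. If they comigrate, exchange a few with tagged troponin T. Check troponin relative to actin too, since excess bound protein can masquerade as replacement.
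3. Compare troponin I phosphorylation in untreated, sham and exchanged tissue, using Phos-tag or a Ser23/24 phosphoantibody. Replacement alone should leave the sham level multiplied by the fraction still native, and clearly more suggests the incoming protein was phosphorylated. For that reason, don't estimate exchange from loss of signal.
4. Put a confidence interval on the 0.02 difference, allowing for trabeculae from the same sheep. An interval within about 0.05 units either side of zero would support calling it unchanged.

If exchange is low, try thinner trabeculae and an overnight incubation at 4 °C with more complex. If it is substantial and force is preserved, I'd happily call the procedure benign under your conditions and carry on, keeping wild-type exchange as the control for any mutants. If phosphorylation stays high and you need it low, apply lambda phosphatase after exchange, just before measuring, bearing in mind that it dephosphorylates other myofilament proteins too.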